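Dear student,

How much does a passed control really promise?

A Toxoplasma kinase carrying a fluorescent disposal tag can behave as hoped in some assays. Yet the parasites already move poorly before disposal is triggered, probably owing to the tag's size, so the kinase wrongly appears irrelevant to movement.

Likewise, a chemical probe with a built-in purification handle still captures its target RNA. But it can also gather enough other RNA to conceal that target in sequencing, probably through weak binding by the handle or linker. Both tools work well enough to reassure while distorting the answer, which brings me to your plan.

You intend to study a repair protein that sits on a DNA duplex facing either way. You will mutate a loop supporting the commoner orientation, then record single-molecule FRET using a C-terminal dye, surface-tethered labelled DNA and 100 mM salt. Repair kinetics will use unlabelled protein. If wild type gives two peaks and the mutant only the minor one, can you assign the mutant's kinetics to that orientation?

Your reassuring control is the pair of wild-type peaks, which shows only that both orientations survive labelling. An attachment can still obstruct one, as the kinase tag probably obstructs function, or stick in the other, like the handle. Add a mild mutation and a peak could vanish, leaving you to assign a mixture's kinetics to one species.

So you couldn't make that assignment yet. Terminal dyes can produce such false knockouts in dockerin–cohesin complexes, with the missing orientation still prevailing in undyed mutant. Whether yours does needs checking. Establish an orientation-specific crosslinking assay, and put the mutant through it with and without dyes, ideally with wild type treated alike. Interpret your kinetics using the proportions from the unlabelled mutant.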